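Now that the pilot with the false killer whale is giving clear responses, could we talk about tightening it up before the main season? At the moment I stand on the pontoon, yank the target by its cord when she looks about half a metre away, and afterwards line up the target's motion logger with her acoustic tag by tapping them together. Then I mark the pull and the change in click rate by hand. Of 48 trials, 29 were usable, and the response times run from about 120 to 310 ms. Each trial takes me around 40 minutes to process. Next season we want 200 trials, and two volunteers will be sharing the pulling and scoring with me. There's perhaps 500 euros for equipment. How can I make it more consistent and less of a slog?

I'd put most of the effort into a scoring script, since 200 trials at your present rate is over 130 hours. First, though, sort the 19 rejected trials by cause, because the commonest failure tells you where to spend the money.

Have the script align the taps, locate each pull roughly from the first acceleration well above baseline, detect clicks and fit a change point to the click intervals. It should produce one plot per trial to accept or flag, which ought to take a few minutes. Tune it on your 29 good trials, then freeze the settings. Keep the tapping, but use a distinctive pattern at both ends of each session, so one alignment corrects offset and drift for every trial.

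If her tag picks up target echoes, stack them click by click into an echogram on that plot. Take time zero at the apex of the V where range starts rising, or use the first abrupt slope change throughout if your pulls don't outrun her. The logger also registers the cord tightening and the target rotating, which she may not detect, so it can add a variable delay as long as the response time itself. Measure that lead in your pilot trials, and check for earlier echo changes, especially with a thick cord or asymmetric target. Without echoes, use synchronised video.

On the pontoon, replace the yank with a bungee drawn to a fixed mark and a quiet release, so all three of you deliver the same pull, brisk enough to outrun her briefly. Allow about 100 euros, including a travel stop and spare cord, and keep the elastic out of her reach. Put a visible marker half a metre from the target, and spend around 250 euros on an overhead action camera to check the actual distance. If the trainers prefer hand pulling, a taut cord with a fixed stroke gets you much of the benefit, and the logger tells you how hard each pull was.

Make about one trial in five a control, split between no pull and a release with the target disconnected, in an order shuffled beforehand. These reveal false detections and any response to the mechanism's sound.

Before the season, give the volunteers 20 practice pulls each and a page of exclusion rules. All score the same 15 trials independently, with the pull time hidden when marking responses, and settle disagreements. Don't expect the spread to vanish, as some of that 120 to 310 ms will be the whale. If you need 200 usable trials, budget for about 330 pulls until your yield improves.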